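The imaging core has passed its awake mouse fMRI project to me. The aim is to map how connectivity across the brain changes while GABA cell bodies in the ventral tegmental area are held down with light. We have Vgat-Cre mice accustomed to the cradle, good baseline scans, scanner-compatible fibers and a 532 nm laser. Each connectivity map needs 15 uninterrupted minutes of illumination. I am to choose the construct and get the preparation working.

Those 15 unbroken minutes are what matter. I need inhibition that lasts, and neither big photocurrents nor a crisp response to a test flash can promise that. Arch is tempting, but in these cells the effect of eArch3.0 can dwindle inside a minute. My map would then mostly describe a weakly inhibited circuit. I'll use Cre-dependent eNpHR3.0, which can keep working for about 30 minutes at roughly 10 mW.

That preference has a slim basis and not every lab finds the same, so I'll test it outside the magnet. The BOLD signal is too indirect for this, and heating can alter it, which is also why fluorophore-only mice must get the same power and duration.

After four weeks of expression, I'll run 15-minute optrode recordings in a mock scanner. The dark baseline must come from the same cradle and noise, because stress changes these cells' firing. I'll plot illuminated firing as a percentage of that baseline, every few seconds at first and then every minute. A climb toward 100% means escape. Steady suppression means I can book the scanner.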